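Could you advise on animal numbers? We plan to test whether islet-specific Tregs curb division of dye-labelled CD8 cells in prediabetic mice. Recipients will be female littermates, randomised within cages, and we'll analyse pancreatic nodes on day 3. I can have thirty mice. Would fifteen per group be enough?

Cage effects would be most people's concern, but your randomisation covers them.

Mine is that you're estimating output from the cells left behind. When departure differs between groups, replication only makes a biased estimate more precise. Paired sister astrocytes, for instance, exaggerate late division in the brain, probably because older pairs linger together.

Your divided cells can leave for the spleen and pancreas. In viral encephalitis, antigen-specific Tregs appear to delay such exit while suppressing division, so day 3 nodes can show more responders and greater dye dilution. If yours do likewise, which needs checking, you could miss real suppression.

Use five mice per group on each of three consecutive days, provisionally 3, 4 and 5, confirming the window with a responder-only pilot. Read absolute counts and dye profiles from pancreatic nodes, spleen and pancreas together. A surplus confined to the node suggests retention, while lower counts throughout, less dilution and unchanged apoptosis support suppression.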